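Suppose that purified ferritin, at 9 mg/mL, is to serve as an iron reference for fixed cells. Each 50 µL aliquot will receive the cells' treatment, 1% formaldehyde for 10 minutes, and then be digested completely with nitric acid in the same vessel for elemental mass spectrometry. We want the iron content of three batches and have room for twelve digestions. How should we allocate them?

A chemical treatment stands between the sample and its measurement. Such treatments can rearrange material while securing it, which misleads whenever the answer depends on the arrangement. Indeed, 1% formaldehyde can aggregate purified protein and disrupt its assemblies within 10 minutes, so a measurement of ferritin's shape would call for a gentler cross-linker, such as BS³ at 1-10 mM.

Here, however, each aliquot is measured out before fixation and digested whole. Clumped, broken and intact shells all deliver their iron to the same digest, so aggregation can shift neither the mean nor the scatter between replicates.

Run three aliquots from each batch and three reagent blanks, subtract the mean blank, and report each batch's mean and spread. Keep the 1% formaldehyde as planned.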